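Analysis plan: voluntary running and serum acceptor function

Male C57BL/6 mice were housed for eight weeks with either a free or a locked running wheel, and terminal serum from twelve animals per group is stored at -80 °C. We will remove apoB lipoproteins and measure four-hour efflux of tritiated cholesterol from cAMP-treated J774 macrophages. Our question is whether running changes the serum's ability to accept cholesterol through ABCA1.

The primary outcome will be the cAMP-dependent increase in efflux. With mouse serum, we expect ABCA1 to supply about 1 percentage point (range 0-2) of a 10-12% total. Treating the total as an ABCA1 readout, as is common with human serum, could overstate the transporter's share severalfold.

Serum will be precipitated with 0.4 volumes of 20% PEG 8000 and the supernatant applied at 2.8%. Each sample will go onto labelled cells pretreated for 16-18 hours with and without 0.3 mM cpt-cAMP, at least in triplicate.

We will calculate efflux as 100 × medium counts / (medium + cell counts), remove each condition's serum-free blank, and subtract untreated from treated values. The standard error will be sqrt(s1²/n1 + s2²/n2), from the two standard deviations and well counts. Negative differences will be retained.

Groups will be compared with mice as replicates, and both totals will accompany the differences. Because the expected range rests on limited evidence, a pilot will check it and set well numbers. Lipid-free apoA-I will verify induction.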